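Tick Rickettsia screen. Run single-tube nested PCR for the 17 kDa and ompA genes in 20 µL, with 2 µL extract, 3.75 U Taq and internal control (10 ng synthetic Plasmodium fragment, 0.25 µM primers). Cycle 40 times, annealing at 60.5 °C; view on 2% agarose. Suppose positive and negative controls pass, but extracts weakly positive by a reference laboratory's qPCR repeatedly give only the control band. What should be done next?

Start with the amounts in the tube. Assuming a fragment of about 300 bp, 10 ng of control is roughly 50 fmol, or 30 billion copies. A weakly positive extract might supply ten to a hundred Rickettsia copies. Each control primer provides 5 pmol, only a hundredfold excess, so the control plateaus within about seven to ten cycles, whereas Rickettsia needs thirty or more to become visible.

The target therefore does most of its amplifying alongside roughly a microgram of control product. That consumes perhaps a fifth of a typical dNTP supply, releases pyrophosphate and, more importantly, provides picomoles of duplex DNA to occupy a fraction of a picomole of Taq. Dropping from twofold to 1.6-fold amplification over thirty cycles costs about 800-fold in yield. A strong positive control can survive this while weak samples vanish.

Sharing a tube among the nested primers could also cost sensitivity, but scarce targets consume almost nothing until late, and any primer dimers start far behind the control. Tick-derived inhibitors are possible too, and such an abundant control would not reveal partial inhibition.

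The likeliest cause is the overloaded internal control, so treat these results as false negatives. Rerun the discrepant extracts and a Rickettsia dilution series with no control, the present amount, and about 100–1,000 control copies (well under a femtogram). Adopt the lowest input that reliably gives a band without worsening detection, or run the control separately, then retest earlier negatives. Only if omitting it fails should you dilute extracts to check inhibition or split the nested rounds.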